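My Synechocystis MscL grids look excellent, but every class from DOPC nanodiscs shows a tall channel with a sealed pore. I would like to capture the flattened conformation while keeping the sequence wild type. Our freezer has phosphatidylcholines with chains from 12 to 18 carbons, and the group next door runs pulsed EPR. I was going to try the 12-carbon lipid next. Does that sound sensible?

Start at the other end, with saturated 18-carbon DSPC. A lipid's usual thickness can point the wrong way inside a scaffold: E. coli MscL flattens in DSPC discs while thinner lipids such as DMPC leave it sealed. Mix at room temperature and withdraw detergent overnight at 4 °C, even though DSPC melts near 55 °C. Only that one channel is known to respond, so have your neighbors compare spin-labeled DSPC and DOPC samples by DEER. Freeze more grids once DSPC shows a repeatable shift away from the predicted closed distances.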